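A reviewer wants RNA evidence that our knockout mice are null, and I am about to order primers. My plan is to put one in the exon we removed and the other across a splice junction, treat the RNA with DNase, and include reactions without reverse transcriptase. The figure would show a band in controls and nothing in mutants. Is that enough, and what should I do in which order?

Start by looking for retrocopies of your gene, and design the assay so you can tell whose product you have. These are DNA copies of spliced mRNA lodged elsewhere in the genome. One that is expressed can supply both primer sites, junction included, making a perfectly good mutant look positive. Your precautions against DNA would not catch its RNA.

Use the whole spliced message as a BLAST query and look for hits without introns, even inside other genes. Try more than one assembly, because the reference can miss copies, and keep hits that have no recorded expression. Failing that, amplify genomic DNA across an intron and watch for a product as short as the cDNA's. If no transcribed copy matches your primers, expect the figure you planned.

If you find candidates, line them up against your gene, UTRs included. Either end your primers on distinguishing bases at their 3' ends or arrange for the amplicon to include a restriction site unique to the parent.

For the digest, load cut and uncut samples of each genotype. What should convince the reviewer is that cleavage fragments appear in controls and vanish in mutants, even if both retain a full-length band. Include pure parental amplicon to prove the enzyme finished. Heteroduplexes may also stay uncut, so don't read that band as copy abundance.

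Next, sequence several clones from any mutant band, as multiple copies can migrate together. Real variants will match a genomic locus, unlike polymerase errors. If you recover the parent itself, investigate contamination, genotyping and the extent of the deletion.

Keep your minus-RT reactions to establish an RNA origin, and add primers flanking the deletion to detect exon-skipped messages. Use cap-dependent 5' RACE if you need to know whether a copy has its own capped transcript.

How often copies interfere is not well established. If you find one, avoid calling it either inert or compensatory without testing that separately.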